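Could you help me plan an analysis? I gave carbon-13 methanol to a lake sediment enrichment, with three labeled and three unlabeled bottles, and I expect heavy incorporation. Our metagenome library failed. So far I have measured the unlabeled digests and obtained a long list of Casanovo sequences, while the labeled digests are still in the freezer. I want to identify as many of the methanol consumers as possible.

Your best chance lies in shortening that list before you search it. It probably contains many misread versions of real peptides with unchanged mass. Having been inferred from your own spectra, they can outrank the correct entries and pass decoy filtering. No later cleanup returns the displaced identifications.

First, combine each labeled digest 1:1 with unlabeled digest before injection, because heavily labeled peptides need light counterparts for identification.

Next, build the database from pooled control predictions scoring above 0.99. You will sacrifice some real sequences, but may rescue more. Search without cleavage at a 1% false discovery rate, and pass the results to MetaProSIP.

That threshold rests on a few simplified communities, so also run complete searches at, say, 0.95 and 0.995. Look at which spectra switch sequence. Adopt the database producing the most labeled peptides that recur in two or more bottles and match credible sediment organisms.

Finally, report consumers by lowest common ancestor, with leucine and isoleucine merged and at least three replicated peptides per taxon. Scarce consumers could remain invisible.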